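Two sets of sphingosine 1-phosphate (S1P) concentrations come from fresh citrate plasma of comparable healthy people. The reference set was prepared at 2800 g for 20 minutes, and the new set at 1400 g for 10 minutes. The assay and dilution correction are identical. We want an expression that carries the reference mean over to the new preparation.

Write the measured concentration as C = B + qN + H. Here B is the circulating carrier-bound S1P, N is the residual platelet count, q is the contribution per platelet, and H is anything added during centrifugation.

If H were always zero, harder spinning could only reduce C. Yet 20 minutes at 2000 g or above can add a little, possibly from compressed erythrocytes. Taking H as negligible for the moderate spin gives, within one donor:

C(new) − C(ref) = q[N(new) − N(ref)] − H(ref).

The platelet term can be large. Settings cannot establish its size, since removal varies inexplicably between labs, so count platelets in both preparations. Only when that term is negligible does the difference reduce to −H(ref), making the moderate spin read somewhat lower.

To estimate the shift proportionally, split each donor's blood and calculate d = ln(new/ref). Multiply the reference mean by F = exp(mean(d)). For n donors, the confidence limits of F are exp(mean(d) ± t × SD(d)/√n).

Support for a positive H is inconsistent across laboratories, so check whether your interval actually lies below one.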